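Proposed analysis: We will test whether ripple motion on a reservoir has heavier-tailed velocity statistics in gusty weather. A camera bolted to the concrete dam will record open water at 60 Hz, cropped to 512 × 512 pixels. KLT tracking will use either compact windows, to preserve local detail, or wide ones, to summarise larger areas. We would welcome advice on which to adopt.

Readers will ask about camera shake in gusts, but the rigid mounting on concrete answers that. My concern is that nothing in view has a lasting identity. Where shapes recur across an image and alter between frames, a little patch is probably easy to confuse with another nearby, and each confusion puts an extreme value into the data.

Here those shapes are ripples, and extreme values are the evidence for your hypothesis. False jumps raise kurtosis, so compact windows could give you heavy tails whether or not the gusts do.

Adopt the wide windows, and say how wide, because even the default of 31 pixels with three pyramid levels can jump on water. I suggest specifying 129 × 129 pixels, one level, and a forward-backward threshold of 8 pixels. The 0.25 pixels used for solid objects can reject most water trajectories. Acknowledge that fine motion will be smoothed and that retaining only complete tracks tends to lower kurtosis. As support for these values is qualitative, commit to inspecting overlays from calm and gusty clips, keeping 129 unless a narrower window is equally free of jumps.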